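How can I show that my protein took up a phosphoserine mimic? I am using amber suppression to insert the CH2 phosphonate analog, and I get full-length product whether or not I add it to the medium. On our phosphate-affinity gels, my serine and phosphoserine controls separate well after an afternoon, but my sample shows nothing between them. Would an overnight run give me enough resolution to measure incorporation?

Go shorter, and look higher. Although pKa arguments put the analog between your controls, on Phos-tag gels it can sit well above both, and an afternoon's run may smear it out of sight. Try 8%, 25 mA and about 100–120 minutes, allowing your two controls to merge. Transfer all of the resolving gel. Include an analog standard, because this behavior is documented for very few proteins. Find the matching high band that appears only with supplementation, then divide its intensity by the sum of the high and low bands. If it is fuzzy, trim the time again.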